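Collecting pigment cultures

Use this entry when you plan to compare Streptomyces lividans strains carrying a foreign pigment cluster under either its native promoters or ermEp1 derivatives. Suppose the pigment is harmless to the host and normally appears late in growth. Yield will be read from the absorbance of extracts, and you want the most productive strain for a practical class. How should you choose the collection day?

1. Grow parent and engineered strains in triplicate from matched inocula, so their timing is comparable.
2. Measure pigment and biomass every 12 h through 96 h, and longer if pigment is still rising, because one harvest can misrank strains with different kinetics.
3. Include early samples. These promoters can delay self-toxic, early-starting pamamycin production in S. albus, but your late cluster could start sooner.
4. Keep the parent's collection day only if the curves match. Otherwise, first try collecting each strain at its own peak.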